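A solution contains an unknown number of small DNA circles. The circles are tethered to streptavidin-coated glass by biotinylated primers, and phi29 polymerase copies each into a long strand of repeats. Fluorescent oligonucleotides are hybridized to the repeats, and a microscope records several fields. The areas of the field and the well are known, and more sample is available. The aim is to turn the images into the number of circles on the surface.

Suppose a well holds C circles and each produces, on average, d detected spots. The total count is S = C × d, so counting measures C only when d is near one.

The shape of the product determines d. In ordinary buffer, the strand spreads over the glass and its fluorescence is scattered among several weak peaks. It may score zero, one or several, and no threshold cures both missing and splitting. A strand gathered into a bright ball scores once. Amplifying in 15% PEG 4000 produces that shape, possibly by discouraging adhesion to the surface, although the explanation is unproven. Compaction oligonucleotides leave d far lower.

The procedure follows from this requirement.

1. Bind the circles for two hours at 37 °C in 5 mM Tris (pH 7.5), 1 M NaCl, 0.5 mM EDTA and 0.05% Tween-20. Wash twice.
2. Apply a mixture of 15 µl of 50% PEG 4000, 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs, 1 µl of 10 U/µl polymerase and 27.75 µl of water.
3. Seal, humidify and hold at 37 °C for two hours. Wash twice.
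4. Hybridize 100 nM detection oligonucleotide for ten minutes at 37 °C in the binding buffer plus 10% dextran sulfate. Wash, then record at least three fields at 20×.
5. Compute S = mean spots per field × well area/field area.

To verify d, obtain C independently as input minus unbound circles, using digital PCR across the ligation junction. S/C should approach one. Because the PEG optimum is known for just one surface, select among 0, 10, 15 and 20% by count, brightness and roundness on any other.

Constant d also implies a log-log slope of one on dilution. Expect this from roughly 1 fM to 10 pM, depending on the chamber, with spots merging beyond that. Inferring the original solution's content requires a separate correction for capture, typically about half.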